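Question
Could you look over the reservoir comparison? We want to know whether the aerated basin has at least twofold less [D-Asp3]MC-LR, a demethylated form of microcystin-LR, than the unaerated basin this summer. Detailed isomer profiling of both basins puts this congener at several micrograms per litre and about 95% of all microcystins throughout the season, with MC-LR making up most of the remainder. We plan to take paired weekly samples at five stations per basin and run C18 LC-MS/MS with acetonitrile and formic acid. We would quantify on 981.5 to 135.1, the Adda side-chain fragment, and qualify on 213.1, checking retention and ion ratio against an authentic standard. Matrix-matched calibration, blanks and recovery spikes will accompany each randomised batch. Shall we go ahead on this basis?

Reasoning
The comparison depends on the signal at 981.5 belonging to the intended congener and responding equally in both basins. The Adda fragment at 135.1 is common to most microcystins, so it says little about where a methyl group is missing. Other demethylated forms, notably [Dha7]MC-LR, have the same precursor mass and can elute very close to [D-Asp3]MC-LR on C18. In uncharacterised water, a shift between isomers could conceal or imitate a treatment difference.

Here, however, isomer profiling covers both basins throughout the season. The target makes up about 95% of the total and MC-LR most of the rest, leaving at most a few percent for isobaric forms. Even complete coelution could not plausibly create or erase a twofold difference, so a special separation would add nothing to the decision.

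MC-LR itself is the next candidate for interference. Its singly protonated ion is 14 mass units heavier and is readily excluded by the first quadrupole, and it is too scarce for minor source fragmentation to matter. The qualifier also suits the target. From known microcystin fragmentation, 213.1 is normally assigned to the Glu-Mdha portion, which is unchanged by demethylation at position three.

Sensitivity could suffer if much of the analyte formed doubly charged ions, as arginine-containing microcystins can. With one arginine, the singly charged ion is ordinarily usable, and several micrograms per litre leaves good room for a twofold fall. The authentic standard will show the actual response. Aeration could also change the organic matrix and hence suppression or recovery, but matrix-matched calibration and spikes address that, while randomisation keeps drift from tracking basin.

Finally, stations and weeks are repeated observations of two water bodies. That would limit a general claim that aeration causes a reduction, but the stated question is whether these particular basins differ this summer, and paired weekly sampling answers it.

None of these objections survives at a size that threatens the comparison, and confidence in the method is high. The work should go ahead as planned.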